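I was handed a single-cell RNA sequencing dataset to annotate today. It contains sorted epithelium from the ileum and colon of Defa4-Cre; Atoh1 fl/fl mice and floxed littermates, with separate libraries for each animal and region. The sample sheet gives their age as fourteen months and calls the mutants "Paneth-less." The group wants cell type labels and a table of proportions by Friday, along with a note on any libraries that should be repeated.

Most people would check that the Paneth cluster is gone, then blame any other missing cluster on dissociation. That could make me reject good libraries. Goblet and enteroendocrine cells need Atoh1 too, and in old mice of this cross the loss extends across small intestinal secretory lineages. I should expect mainly enterocytes among the differentiated ileal cells, and a normal set of colonic lineages.

I will tabulate each mouse and region separately, using Lyz1, Muc2, Chga and Dclk1 with supporting markers. Recovering goblet and endocrine cells from mutant colon and control ileum would argue against a general capture failure. Tuft cells get their own assessment, because in the ileum they can do without Atoh1.

The age effect has only slim support, from mice with excess TNF, and rare cells are easily missed in droplets. I will therefore request the four corresponding stains, counted per crypt-villus unit in young and old mutants and matched controls. If they agree, I will relabel these samples "small intestinal secretory cell loss" and avoid attributing expression changes to Paneth cells alone.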